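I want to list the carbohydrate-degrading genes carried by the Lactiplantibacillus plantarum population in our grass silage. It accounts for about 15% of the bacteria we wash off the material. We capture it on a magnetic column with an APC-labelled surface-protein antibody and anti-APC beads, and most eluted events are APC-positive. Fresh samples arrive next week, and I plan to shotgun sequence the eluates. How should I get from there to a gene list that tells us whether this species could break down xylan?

Your list depends on whose DNA enters the library. Bacteria stuck to L. plantarum are captured with it, so annotating the whole eluate could credit it with a neighbour's xylanase. Cytometry can miss this, as a mixed aggregate scores as a single APC-positive event.

First, bind antibody and beads as usual, wash in separation buffer, and remove the supernatant completely so that no serum remains to inhibit trypsin.

Next comes the step that matters most. Give the cells 15 minutes at 37 °C in about 500 µL of 0.25% trypsin-EDTA, which can release adhering species while sparing the label and magnetic retention. Only then load the column, wash three times and elute off the magnet.

This is not established for your antigen, so pilot it on a divided sample, with and without enzyme. Examine eluate and flow-through, and cut the incubation time if the target starts escaping. Confirm the eluate's composition by culture and 16S sequencing.

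Finally, sequence, assemble and annotate the treated material, checking the taxonomic origin of each contig carrying a candidate xylanase.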